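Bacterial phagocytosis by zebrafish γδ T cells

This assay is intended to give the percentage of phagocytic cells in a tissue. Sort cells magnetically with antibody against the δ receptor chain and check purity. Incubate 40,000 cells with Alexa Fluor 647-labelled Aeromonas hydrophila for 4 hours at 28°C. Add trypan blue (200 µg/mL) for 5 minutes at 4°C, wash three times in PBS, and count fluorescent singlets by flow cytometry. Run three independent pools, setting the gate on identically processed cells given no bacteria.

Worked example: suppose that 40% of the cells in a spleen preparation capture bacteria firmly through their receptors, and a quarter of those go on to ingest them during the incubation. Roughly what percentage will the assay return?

Of 40,000 cells, 16,000 capture bacteria and 4,000 of those ingest them. The true phagocytic fraction is therefore 10%, and another 30% carry bacteria only on their surface. The cytometer records total fluorescence per cell, so it will return 10% only if those surface bacteria are removed or darkened.

Washing removes free and loosely attached bacteria, but those held firmly by receptors will mostly stay. Singlet gating does not exclude them, because a lymphocyte with a few bacteria attached still looks like one cell.

That leaves the trypan blue, which cannot enter live cells and is meant to quench external label. It works well on fluorescein because it absorbs strongly across the green to orange range. Alexa Fluor 647 emits at about 670 nm, where trypan blue absorbs much less, so quenching will be poor. Washing three times afterwards also removes much of the quencher. Protein-bound trypan blue itself fluoresces in the far red, but the control without bacteria accounts for that background. What this control cannot reveal is surface binding, since it has no bacteria to bind.

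Cells with external bacteria will therefore fall in the positive gate alongside those that have ingested them. All three pools will share this error, so their agreement will not expose it.

To measure ingestion, use FITC-labelled bacteria and read with trypan blue still present, or use a pH-sensitive label such as pHrodo that brightens in acidic phagosomes. Include cells incubated with bacteria at 4°C or with cytochalasin D to check how much signal comes from binding alone.

As written, the assay will return roughly 40%, the percentage of cells with bound or ingested bacteria, which is about four times the true phagocytic fraction of 10%.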